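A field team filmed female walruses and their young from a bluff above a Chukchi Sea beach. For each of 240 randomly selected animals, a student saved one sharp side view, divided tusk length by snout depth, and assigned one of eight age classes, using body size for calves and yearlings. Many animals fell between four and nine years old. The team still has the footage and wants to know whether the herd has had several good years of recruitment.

A tusk tilted out of the image plane appears at its true length times the cosine of the tilt, so tilt can only shorten it.

**1. Does the peak demonstrate good recruitment?**

No, because it may include older animals. At 25 degrees, a true ratio of 1.70 reads as 1.54, moving a 10–15-year-old below the 1.59 boundary into the 6–9 class. Such tilt is easily missed in an isolated picture.

**2. How should the student remeasure?**

She should search about 40 seconds either side of every saved frame, including those that look fine, and measure where the tusk is most nearly perpendicular to the line of sight. Perhaps a third of the eight-class assignments will change. That figure rests on thin evidence, so she should compare first and best frames in her own subsample.

**3. What if the footage were lost?**

She should report ages as 0–2, 3–5 and 6+ years, groups that change far less often. She should also state that ages probably skew young, inflating the number of 3–5-year-olds relative to adults.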